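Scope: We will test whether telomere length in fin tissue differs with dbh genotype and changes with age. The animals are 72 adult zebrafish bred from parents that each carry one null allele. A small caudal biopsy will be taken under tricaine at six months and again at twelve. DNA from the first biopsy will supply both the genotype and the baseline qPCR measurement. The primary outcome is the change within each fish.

Preserving paired samples: Every baseline biopsy, including the first, will use 0.08 mg/ml buffered tricaine, prepared as 3 ml of 4 mg/ml stock plus 147 ml of system water. The customary 0.16 mg/ml is often fatal to adult homozygotes and would remove them before their genotypes were known, whereas they survive the halved concentration. Longer induction will be accepted without adding stock. Homozygotes will receive the same dose at twelve months and will not be bred, as mating occasionally kills them. The evidence is anecdotal, so all deaths will be reported by genotype.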